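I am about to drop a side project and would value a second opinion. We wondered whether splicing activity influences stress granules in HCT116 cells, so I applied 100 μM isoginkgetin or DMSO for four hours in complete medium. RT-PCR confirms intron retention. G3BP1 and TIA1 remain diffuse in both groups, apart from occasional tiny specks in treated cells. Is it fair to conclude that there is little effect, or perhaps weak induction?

Keep the project for one more experiment. Your controls are already near zero, so even complete loss of the ability to build granules would look like no effect.

Repeat both treatments with and without arsenite at 0.25 mM during the last half hour. Include shorter pretreatments, and record granule area and the share of positive cells. Expect granules in nearly all stressed controls and potentially very few after isoginkgetin. That expectation comes largely from a single cancer line, so try a dose range too.

If assembly falls, repeat with pladienolide B, SF3B1 depletion and thapsigargin as the stressor. Check that eIF2α phosphorylation still rises, that FISH shows less cytoplasmic mRNA and that washout reverses the effect. Use ethynyluridine to check for reduced transcription.

The specks do not establish induction, since madrasin makes G3BP1/TIA1 puncta that are not canonical granules. Describe yours as "stress-like" until you have compared them with arsenite granules for eIF3b, eIF4B and RPS6 enrichment and sensitivity to cycloheximide (100 μg/ml, 30 minutes) and ISRIB (5 μM, 3-hour pretreatment).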